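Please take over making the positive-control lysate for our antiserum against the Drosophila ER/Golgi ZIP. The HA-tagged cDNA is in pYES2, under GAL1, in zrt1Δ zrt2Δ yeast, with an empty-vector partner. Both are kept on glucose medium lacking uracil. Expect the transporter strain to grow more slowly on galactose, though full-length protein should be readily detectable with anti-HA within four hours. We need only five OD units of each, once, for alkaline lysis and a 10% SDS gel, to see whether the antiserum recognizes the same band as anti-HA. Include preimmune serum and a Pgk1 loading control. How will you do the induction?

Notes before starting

I need one small batch with enough tagged protein to blot, so the main question is how to get the cells out of glucose repression. Moving them straight into galactose can leave GAL1 quiet for hours. An overnight culture in raffinose removes that lag without inducing the transporter, and lets me build the biomass first.

Slower growth on galactose could select for poor expressers over days, but four hours allows only a doubling or so. Full-length protein is expected by then, and harvesting equal OD units handles any growth difference. The missing zinc importers also give me little reason to alter the medium. Both strains already grow in ordinary uracil dropout, I am adding no chelator, and the fly protein does not have to transport anything to serve as antigen.

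Could the antiserum light up a band at the right position without recognizing the fly protein? Yeast retains other ZIP family members, and animal sera often react with yeast proteins. However, an identically induced empty-vector lysate should contain those too, and preimmune serum will reveal pre-existing reactivity. A band confined to the transporter strain, matching anti-HA and absent with preimmune serum, would be convincing. The handling risk that remains is that a multipass membrane protein can aggregate when boiled and never enter the resolving gel.

I will grow both strains overnight at 30 °C in uracil dropout with 2% raffinose, dilute into the same medium, and let 10 mL of each reach an OD600 of about 0.5. Then I will add galactose to 2%, shake for four hours, and collect five OD units apiece for alkaline lysis. My one precaution is to warm the samples in SDS buffer at 37 °C for twenty minutes instead of boiling. They will go on the 10% gel for anti-HA, antiserum, preimmune and Pgk1 blots as requested. I am confident this ordinary induction will supply what we need.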